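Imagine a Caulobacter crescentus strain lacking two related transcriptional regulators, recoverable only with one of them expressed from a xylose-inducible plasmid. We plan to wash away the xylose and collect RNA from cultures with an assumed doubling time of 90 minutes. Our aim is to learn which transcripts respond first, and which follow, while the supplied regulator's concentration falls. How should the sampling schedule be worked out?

Begin with what the samples must represent. When the aim is to describe life without two genes, needing a plasmid for construction is insufficient reason to choose depletion. Vibrio cholerae O395 Δhnox ΔnosP is built that way and grows nearly normally once cured. Here, though, the aim is the order of events as a protein disappears. Even a healthy null has already passed through those events, so depletion is the right experiment.

1. **Describe the decline.** After synthesis stops, growth dilutes the protein at rate μ and degradation removes it at rate k. Its concentration therefore follows dP/dt = −(μ + k)P.

2. **Solve for the remaining fraction.** With constant rates, P/P₀ = exp[−(μ + k)t], where μ is ln 2 divided by the doubling time. Reaching a fraction f takes t = ln(1/f)/(μ + k).

3. **Set the window.** A stable protein in cells doubling every 90 minutes falls to half at 90 minutes, a quarter at three hours and a tenth at about five hours. Degradation shortens these times, so sample densely at first. Use 0, 10, 20, 40, 60, 90, 180 and 300 minutes.

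4. **Account for handling.** Split the washed cells into media with and without xylose, keeping antibiotic the same and growth exponential. Put wild type carrying an empty vector through the same shift to identify responses to the sugar itself.

5. **Measure the real decline.** Promoter leakage and slowing growth can make the protein linger. Take a quantitative immunoblot sample with every RNA sample.

6. **Order the responses.** For each transcript, calculate the log ratio between depleted and induced cultures, then subtract the corresponding ratio in the vector control. Record when that difference first departs consistently from zero and how much regulator remains.

Run the xylose withdrawal in three independent cultures, and rank the transcripts by their time of onset.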